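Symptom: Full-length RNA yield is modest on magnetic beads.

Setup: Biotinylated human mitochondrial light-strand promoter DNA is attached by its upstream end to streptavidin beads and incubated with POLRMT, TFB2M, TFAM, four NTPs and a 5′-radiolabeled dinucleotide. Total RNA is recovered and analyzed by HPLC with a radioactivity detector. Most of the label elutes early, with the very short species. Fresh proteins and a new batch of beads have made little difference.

Likely cause: Suspect the primer first. Tethering the DNA leaves the promoter's three identical initial bases unchanged. On these, a dinucleotide can slip, or it can incorporate the +4 nucleotide ahead of turn and accumulate as an unproductive trimer.

Remedy: Substitute the +1 to +3 RNA trinucleotide, with the label on its 5′ phosphate. Do not reject it for being a homopolymer, as it extends specifically and supports complete transcripts.

Change to avoid: Moving the trimer to +2 to +4, so that it finishes on a different base, merely supplies the dead-end species ready-made. Expect weak priming from it.

Verification: Run three reactions with the replacement. The repeated nucleotide by itself should produce no series of lengthening products. The +4 nucleotide by itself should produce a tetramer. The complete NTP mixture must produce the expected run-off, whose size you should confirm by denaturing PAGE.

How much yield you will regain is not established, so compare the old and new primers on your own beads. If it remains low, titrate primer and TFAM, and include untethered DNA to check for a surface effect.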